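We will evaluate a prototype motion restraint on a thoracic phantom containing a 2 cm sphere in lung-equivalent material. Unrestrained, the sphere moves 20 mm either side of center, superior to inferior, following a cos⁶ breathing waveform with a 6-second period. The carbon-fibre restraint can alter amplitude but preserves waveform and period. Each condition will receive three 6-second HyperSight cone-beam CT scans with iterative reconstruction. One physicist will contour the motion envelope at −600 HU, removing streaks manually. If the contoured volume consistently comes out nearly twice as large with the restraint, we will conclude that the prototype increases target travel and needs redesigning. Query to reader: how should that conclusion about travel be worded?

The argument treats contoured volume as a measure that rises with travel, so the geometry deserves checking first. The sphere occupies 4.2 cm³, and 40 mm of total excursion sweeps out about 16.8 cm³. Doubling that envelope would require more than 90 mm of travel, an extraordinary effect for a restraint. A twofold difference is much easier to obtain if the unrestrained contour is too small.

The waveform makes that plausible. A cos⁶ target lingers near one extreme and crosses the rest of its path quickly. Assuming a water-like sphere in lung material near −800 HU, a voxel must be occupied about a quarter of the time to reach −600 HU. Much of the unrestrained path falls short of that, so the contour could shrink towards the sphere's resting position. Reducing the amplitude concentrates occupancy and can lift more of the path above threshold.

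The acquisition adds to this. Six seconds covers a whole cycle, but only once, so the brief excursion appears in a narrow range of projection angles. It may reconstruct as streaks, which iterative reconstruction can distort and the physicist may then erase. Averaging alone need not yield a twofold reversal, but these effects together could. A successful restraint might therefore produce the larger contour.

The other objections are weaker. Thin carbon fibre should cause little artefact, and period and waveform are matched. Using one observer is acceptable for so large a difference. Three repeats test consistency, but a bias tied to amplitude would recur in all three.

Write, "The restraint increased the contoured volume at −600 HU; this does not establish increased travel and may reflect better capture of a smaller excursion." Measure the sphere's superior-inferior displacement directly in the raw projections for both conditions, and base any redesign on that. I am confident that these volumes cannot establish the direction of change, and consider reduced travel more likely, though unproven.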